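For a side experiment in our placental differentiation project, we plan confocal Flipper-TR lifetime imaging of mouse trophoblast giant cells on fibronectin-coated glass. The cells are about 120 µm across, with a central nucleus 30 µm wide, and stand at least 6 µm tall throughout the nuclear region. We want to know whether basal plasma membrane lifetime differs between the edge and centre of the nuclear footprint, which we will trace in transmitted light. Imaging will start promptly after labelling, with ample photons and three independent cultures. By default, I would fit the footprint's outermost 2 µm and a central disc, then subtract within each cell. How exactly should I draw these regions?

We have a footprint of radius 15 µm, so the outer band runs from 13 to 15 µm and covers about 176 µm². A central disc of radius 7.5 µm gives us almost the same area, with a 5.5 µm gap between them. Lateral resolution is around 0.25 µm, so the regions will not blur together. A tracing error of perhaps half a micron could soften a sharp edge effect, but leaves most of our band in place.

Could the apical membrane contaminate one region more than the other? That would matter if the cell thinned to about a micron at the nuclear edge. However, we have at least 6 µm of height throughout, against an optical section of roughly 1 µm with a high-aperture objective and a one Airy unit pinhole. The apical surface is several section thicknesses away in both regions and should contribute very little.

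Next we consider the nuclear envelope and nearby ER, which can lie within the basal section. They matter only if they hold appreciable dye, and Flipper-TR stays mainly in the plasma membrane at early times, so prompt imaging limits that risk. Both regions sit on the same coated glass, and ample photons make fitting noise small. Subtracting within each cell removes shared offsets from temperature, labelling and the instrument.

None of these effects looks likely to distort the comparison appreciably, so we keep the default. We trace the nucleus in transmitted light, transfer that outline to the basal focal plane, and take its outermost 2 µm and a disc about 15 µm across at the centroid. We then fit both identically, subtract within each cell, and summarise the differences for each of the three cultures.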